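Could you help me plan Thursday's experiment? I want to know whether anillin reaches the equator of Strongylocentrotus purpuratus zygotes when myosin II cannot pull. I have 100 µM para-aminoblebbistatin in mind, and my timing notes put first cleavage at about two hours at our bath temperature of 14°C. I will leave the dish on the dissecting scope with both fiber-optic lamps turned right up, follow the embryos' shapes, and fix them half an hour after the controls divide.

Move that dish off the scope and under foil. Although the drug is described as photostable, 5–7 minutes of intense white light can release its block without washout. You could end up staining active furrows and calling them arrested.

Vortex the stock rapidly into calcium-free seawater to 100 µM, and add the embryos about 60 minutes before cleavage is due. Keep them dark at 14°C, and take your timing from solvent-treated siblings in another dish. If you need a look, withdraw 200–300 µL, inspect it briefly in dim transmitted light, and throw it away. Some elongation or equatorial flattening is normal by your fixation time. Fix from the covered culture with the lights low.

Stain for myosin alongside anillin, expecting a broad equatorial band of clusters in arrested cells. For contrast, put a small live sample under the full lamps for 5–7 minutes before fixing it. Furrows should form promptly, and some may finish. No safe light threshold is established, so check your viewing conditions against siblings left dark.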